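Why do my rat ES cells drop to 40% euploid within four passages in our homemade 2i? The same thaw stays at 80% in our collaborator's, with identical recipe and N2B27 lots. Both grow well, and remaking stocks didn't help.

My best bet is the source of your CHIR99021, with PD0325901 the next one I'd test. Remaking stocks from the same powder preserves any impurity or potency difference, and cells can missegregate chromosomes while growing well.

I'd consider the causes in this order:

1. Your inhibitor supplier or lot differs. CHIR from a different supplier can double aneuploidy or worse in rat ES cells within a few passages, despite comparable stated purity. Related impurities may add to GSK3 inhibition, though that is unproven. Compare suppliers and lot numbers with your collaborator, and switch to their exact lots.

2. Your effective dose is higher. Too much GSK3 inhibition can disturb chromosome segregation, and strong MEK inhibition can destabilise ES cell karyotypes. Check your calculations against the actual molecular weight, since CHIR comes as both free base and hydrochloride salts. Usual concentrations are 0.5 to 1 µM PD0325901 and 1 to 3 µM CHIR. Dissolving a whole preweighed vial avoids weighing errors.

3. If the cultures were grown in separate labs, handling or incubation could be responsible. Compare feeders, dissociation, split ratios, oxygen and independently measured temperature, and match theirs.

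To separate these, borrow their inhibitor stocks and complete medium. Split one early thaw five ways in your incubator: your medium, their medium, and yours with their CHIR, their PD or both. Count 40 to 50 coded spreads at the start and after four passages, scoring the proportion with 42 chromosomes.

If one swap rescues the cells, you've found the reagent. If only their complete medium works, look at your LIF, other additives and medium storage. If everything deteriorates, look at handling and the incubator. For an earlier hint, stain spare wells with DAPI after two or three days and score micronuclei and lagging chromosomes.

Keep the suspect powder for LC-MS comparison with theirs, and use their complete medium until this is settled. Restart from vials frozen before exposure to your 2i, because better medium won't repair aneuploid cells. If an affected line is irreplaceable, subclone it and karyotype 10 to 12 clones. Before adopting any new CHIR source, karyotype split cultures after at least three passages in the proven and new products.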